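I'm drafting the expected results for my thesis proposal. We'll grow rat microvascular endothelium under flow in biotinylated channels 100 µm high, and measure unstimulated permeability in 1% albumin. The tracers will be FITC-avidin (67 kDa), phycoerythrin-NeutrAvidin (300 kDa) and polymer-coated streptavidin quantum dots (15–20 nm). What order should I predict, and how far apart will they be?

Before ordering chemically unlike probes, ask where each one crosses. Bulk is a handicap in a narrow passage, but a probe with access to a different, much larger area can escape that penalty.

Your proteins depend on the thin seams between cells. The dots appear to use the cell bodies, for reasons that may involve their coating. Listing them last would put your prediction more than tenfold too low.

Use size only to order the two proteins, which share a route. Predict dots first, at roughly 10⁻⁵ cm/s, avidin at about a quarter of that, and phycoerythrin-NeutrAvidin about threefold lower again. Propose an overlay with cell outlines and nuclei, expecting diffuse dot signal that spares the nuclei. Because dots trapped in cytoplasm would look similar, include a biotin-free control, and write "apparent permeability" for the dots until capture is confirmed.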